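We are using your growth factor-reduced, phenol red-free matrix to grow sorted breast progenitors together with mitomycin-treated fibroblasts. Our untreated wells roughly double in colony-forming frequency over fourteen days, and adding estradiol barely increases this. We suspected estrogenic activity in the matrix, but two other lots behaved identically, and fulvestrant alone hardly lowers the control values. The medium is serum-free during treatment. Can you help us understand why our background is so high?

The likeliest explanation is your fibroblasts, which can raise luminal progenitor frequency by themselves and leave estradiol little to add. Your fulvestrant and lot comparisons argue strongly against estrogenic matrix. I would check these causes in order:

1. The fibroblasts may already supply maximal support, since mitomycin stops division but not secretion. Leave them out of the gels and seed densely, about 50,000 progenitors per 50 µL gel, where luminal progenitors can persist alone for two weeks. Keep feeders in the colony assay. This may not hold in every lab, so check survival and response, especially with freshly isolated cells or lower densities.
2. EGF, insulin or pituitary extract may bypass the paracrine signals that estradiol induces. After a week of establishment, omit the extract and try cutting EGF and insulin tenfold. Growth factor-reduced matrix also retains some growth factors.
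3. The doubling may reflect enrichment as other cells die, or a low baseline from sorting stress. Calculate total colonies per input cell, and include a baseline after overnight recovery.

The quickest test is one plate crossing fibroblasts (usual, quarter and none) with full or reduced supplements, each with vehicle or 10 nM estradiol, at constant epithelial density. Without fibroblasts, vehicle should stay near the input frequency. Choose the condition with the largest estradiol response that still gives good viability, then confirm that fulvestrant blocks it.

If background falls but estradiol still does little, you may lack responding cells, because progenitor sorts remove most ER-positive cells. Stain established gels for ER and measure PGR, GREB1, H19 and ESR1 together at 24 hours and perhaps on day seven, since the responding genes vary and PGR alone can miss a response. If all are weak, add back mature luminal cells or use unsorted organoids.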